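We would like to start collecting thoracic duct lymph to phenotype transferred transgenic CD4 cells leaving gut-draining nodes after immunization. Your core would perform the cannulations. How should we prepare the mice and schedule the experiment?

Plan on terminal collections, starting with a pilot on days 3, 4 and 5 after immunization, when divided cells should be leaving the nodes.

1. Confirm animal protocol coverage and book surgery dates with us first. Allow a week for acclimation.
2. Use sex-matched congenic recipients, ideally 10 to 14 weeks old and around 25 g. Allow five per time point to obtain three or four successful collections, plus unimmunized controls.
3. Transfer a fixed number of dye-labeled naive cells, such as 100,000, one day before immunization. Stagger immunizations for two or three surgeries daily. Tell us about i.p. adjuvants, since alum and oils can cause adhesions.
4. Keep food and water available, and gavage about 0.2 mL olive oil 30 to 60 minutes before surgery to make the duct visible.
5. Provide chilled tubes of heparinized medium. Budget for one to two hours of collection at a consistent time of day, then stain immediately.
6. Take mesenteric nodes, blood and spleen afterward. Record lymph volume and duration, and use counting beads to calculate donor output per hour.

With OT-II cells, a transfer this large can inflate the α4β7+ fraction on day 3. If early gut homing is a key readout, compare mesenteric nodes with those of a few uncannulated mice given 5,000 cells.

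Thoracic duct lymph also carries cells from nonintestinal nodes. If gut origin is essential, discuss mesenteric lymphatic collection or node photoconversion with us. Avoid the mesenteric lymphadenectomy used in dendritic cell protocols, which would remove your source.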